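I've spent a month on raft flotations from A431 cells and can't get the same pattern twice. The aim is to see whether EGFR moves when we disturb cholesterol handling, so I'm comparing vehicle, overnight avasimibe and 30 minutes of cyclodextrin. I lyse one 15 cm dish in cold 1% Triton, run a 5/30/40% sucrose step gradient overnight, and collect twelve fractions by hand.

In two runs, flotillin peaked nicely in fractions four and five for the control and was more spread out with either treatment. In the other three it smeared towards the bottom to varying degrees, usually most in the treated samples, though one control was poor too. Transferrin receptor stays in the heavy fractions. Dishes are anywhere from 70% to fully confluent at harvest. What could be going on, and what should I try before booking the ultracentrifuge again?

My best bet is a varying ratio of detergent to cell material. A 70% dish gets considerably more Triton per membrane than a confluent one, and treatment can widen that gap, since avasimibe may slow growth and cyclodextrin removes lipid and can detach cells. That would explain both the worse treated samples and the poor control. Confluence also changes cholesterol and EGFR behaviour, so seed by count, harvest at about 80 to 90%, and count a sister dish for each condition. Adjust the lysis volume accordingly, because equalising protein afterwards won't undo overextraction.

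Next I'd suspect temperature and handling. Work in the cold room with chilled buckets, lyse for exactly 30 minutes, and use a fixed number of Dounce strokes, say ten. Rinse off the cyclodextrin thoroughly. Gradient variation comes third: mix the lysate completely with an equal volume of 80% sucrose, overlay slowly, and collect equal volumes from the top. A refractometer will tell you whether saved fractions from good and bad runs had matching densities.

Some of the treated shift is probably real, as cyclodextrin should reduce flotillin flotation. Heavy transferrin receptor shows adequate solubilisation, but can't reveal overextraction.

Before booking, extract equal numbers of control cells in equal volumes of 0.25, 0.5 and 1% Triton, in duplicate. Spin at about 16,000 g for 20 minutes at 4°C and blot the pellets and supernatants. It's crude, but choose the lowest concentration that solubilises transferrin receptor while leaving flotillin reproducibly insoluble, and preserve both concentration and cells per millilitre when scaling up. Check free cholesterol too, since avasimibe needn't lower it.

Then run duplicate controls, looking for a milky band at the 5/30% interface. If they still disagree, switch to sonication in 500 mM sodium carbonate, pH 11, with a 5/35/45% gradient. That may suit EGFR better anyway, since Triton often extracts it from membranes that float in detergent-free preparations.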